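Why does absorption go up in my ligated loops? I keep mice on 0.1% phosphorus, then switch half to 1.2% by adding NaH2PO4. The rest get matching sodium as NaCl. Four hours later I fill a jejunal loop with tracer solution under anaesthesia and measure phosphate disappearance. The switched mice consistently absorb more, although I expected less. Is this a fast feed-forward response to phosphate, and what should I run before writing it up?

Best answer: You changed acidity along with phosphate. Your supplement delivers around 280 mmol of acid per kilogram of food, and NaCl supplies nothing comparable. Using loops does not avoid this, because the exposure happens before surgery. Your priority is a high-phosphate diet with the same pH as the control.

1. Mix the two salt forms. The dibasic molar fraction is about 1/(1 + 10^(7 − pH)). For pH 7.2 and 1.2% phosphorus, begin with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram.

2. Slurry each finished diet in water in exactly the same way. Adjust the blend and the low-phosphate control until their pH readings agree.

3. Total the sodium and potassium, then equalise them or add controls. That recipe brings nearly 2% potassium. Measure urine pH and blood bicarbonate too, as foods of equal pH can impose different metabolic loads.

4. Give everyone the same feeding window and delay before surgery. Schedule can affect even the direction of the response on acidic diets.

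5. Weigh what is eaten on the switch day and calculate phosphorus intake. Animals may eat much less of the high-phosphate food.

6. Verify that urinary phosphate rises and renal uptake falls. Keep measuring transport itself, since a transporter blot may not track it.

Now run the control, your current diet and the blend in one experiment. If only your current diet increases absorption, suspect the formulation. If both high-phosphate diets do, you have support for a phosphate response. Until then, describe it as an effect of an NaH2PO4-supplemented diet.

Don't assume the answer. The rise has not held up with pH-matched food, but that rests on scant, indirect rat evidence, with no established mechanism and mixed findings elsewhere. It also comes from vesicles, whereas your loops include paracellular absorption, so you need to check in your own preparation.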